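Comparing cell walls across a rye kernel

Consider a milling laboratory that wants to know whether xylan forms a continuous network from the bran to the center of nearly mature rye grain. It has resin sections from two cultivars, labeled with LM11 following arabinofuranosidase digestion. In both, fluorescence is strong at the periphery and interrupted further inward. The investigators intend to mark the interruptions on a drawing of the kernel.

Treat neighboring sections with alkali before accepting any interruption as real. First swell them for 30 minutes in 2 M urea and rinse with PBS. Then apply NaOH, taking 0.1 M for 30–60 minutes at room temperature as a provisional dose. The working dose is the lowest beyond which labeling stops improving, provided that sections stay whole and attached. Rinse to neutral pH, block with 1% BSA for 30 minutes, and incubate in LM11 for at least an hour at room temperature followed by a night at 4 °C.

The enzyme alone is insufficient because arabinose is only one obstacle to binding. Acetyl groups survive the digestion, and they probably explain why the outer starchy endosperm of oat can look empty until it is exposed to alkali. That picture rests on qualitative oat imaging, so rye needs its own comparison of alkali, enzyme and buffer treatments under constant imaging conditions.

A gap that fills with xylanase-sensitive label contained hidden xylan. Its new brightness establishes neither the amount present nor the obstacle responsible, since alkali also cleaves ferulate esters and loosens walls.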